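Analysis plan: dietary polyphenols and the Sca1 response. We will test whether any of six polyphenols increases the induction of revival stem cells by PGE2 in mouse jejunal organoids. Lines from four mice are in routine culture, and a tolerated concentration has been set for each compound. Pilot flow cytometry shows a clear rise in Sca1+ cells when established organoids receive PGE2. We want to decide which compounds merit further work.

**Timing.** Compounds will first be added on Day 1 after plating. YAP, which drives the revival state, switches on spontaneously for roughly the first 72 hours and then declines. A compound that only sustains YAP can enhance PGE2 when added on Day 1 yet appear inert on Day 3. PGE2 itself works at both times, so our pilot does not establish that older cultures can reveal an enhancer.

**Procedure.**

1. We will stain untreated organoids for nuclear YAP daily through Day 4 to verify that dosing precedes the decline.
2. Fragments plated on Day 0 will receive polyphenol or vehicle on Day 1. Melatonin at 500 µM will be the reference enhancer.
3. On Day 2, treatments will be refreshed with or without 500 nM PGE2, reduced if the response saturates.
4. On Day 3, we will record the Sca1+ percentage among live cells. All arms will be the same age, which controls for the passaging background.

**Primary analysis.** For each mouse, we will calculate (combination − PGE2 alone) − (compound alone − vehicle). A reproducibly positive value indicates a more than additive effect. Negatives from a run in which melatonin also fails will be considered inconclusive.

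**Confirmation.** Hits will be checked by Clu expression. Death will be measured directly, since organoids with fewer buds may be reversibly quiescent. For hits and important negatives, we will compare Day 1 and Day 3 addition at equal exposure lengths, also measuring active YAP and its targets. Enhancement confined to early addition will suggest that the compound sustains existing activity.

**Reporting and limits.** Any negative obtained only with late dosing will be labeled untested in the early window and repeated on Day 1 before doses change. Evidence for this timing dependence rests on melatonin at a high concentration, and the mechanism is inferred. Polyphenols acting through other pathways may work at either time.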